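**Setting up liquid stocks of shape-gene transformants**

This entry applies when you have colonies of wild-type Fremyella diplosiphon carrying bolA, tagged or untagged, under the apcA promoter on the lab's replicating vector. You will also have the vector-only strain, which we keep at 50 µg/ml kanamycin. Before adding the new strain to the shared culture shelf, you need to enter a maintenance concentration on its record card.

Strains like these may tolerate only about a tenth of the vector-only dose, probably because selection increases plasmid copies and therefore BolA.

1. Inoculate at 3.5 and 2 µg/ml, since higher doses risk killing the stock.
2. Test serial halvings from 50 to roughly 1.5 µg/ml, as limits can differ between constructs.
3. Subculture each several times, because first growth can exaggerate tolerance about fourfold.
4. Spin an aliquot at each passage, since blue or pink liquid above the pellet reveals lysis.
5. Enter a dose that stays free of lysis and keeps the plasmid, which weak selection cannot guarantee.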